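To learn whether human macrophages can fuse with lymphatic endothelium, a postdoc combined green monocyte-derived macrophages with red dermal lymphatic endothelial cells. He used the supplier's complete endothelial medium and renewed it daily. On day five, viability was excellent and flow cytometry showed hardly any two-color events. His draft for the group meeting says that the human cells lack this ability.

That conclusion could mistake an effect of feeding for an inability to fuse. Rodent cells barely fuse in serum-rich medium, and withdrawing serum raises their signal severalfold or more. Human cells and complete endothelial media remain untested, so he needs a pilot. He should allow overnight attachment in serum, wash three times, and give five days in low-glucose DMEM plus 1% bovine serum albumin, omitting serum and growth factors. His original condition should run alongside. He should also check survival and image the two-color cells, because engulfment of starved cells can imitate fusion.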